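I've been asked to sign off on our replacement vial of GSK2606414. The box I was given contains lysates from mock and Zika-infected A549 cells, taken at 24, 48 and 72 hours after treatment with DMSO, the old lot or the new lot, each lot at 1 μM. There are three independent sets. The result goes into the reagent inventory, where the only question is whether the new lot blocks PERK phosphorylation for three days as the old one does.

Do I need more than a PERK blot? This compound becomes troublesome when someone uses it to assign a late infection phenotype to PERK. In these cells it can also weaken IRE1α phosphorylation on the second and third days, so such a claim needs phosphorylated and total IRE1α followed throughout.

My inventory entry assigns no phenotype and makes no claim of selectivity. It asks about PERK phosphorylation itself, and whatever happens to IRE1α cannot change that answer. The usual lot comparison will do.

I'll run mock, DMSO, old-lot and new-lot samples side by side for each harvest, on a gel that resolves the PERK mobility shift, and probe PERK and a loading control. First I need to see the slower band in infected DMSO lanes, since otherwise there is nothing to inhibit. Then I'll look for its loss with each lot. If both remove it at all three times across the independent sets, I'll accept the vial and record that it blocks PERK phosphorylation at 1 μM through 72 hours.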